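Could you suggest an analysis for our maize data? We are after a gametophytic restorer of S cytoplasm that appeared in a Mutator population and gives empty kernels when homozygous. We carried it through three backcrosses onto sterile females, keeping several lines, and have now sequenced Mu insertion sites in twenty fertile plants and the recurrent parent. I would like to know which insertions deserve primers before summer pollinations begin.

Design primers for insertions absent from the recurrent parent and present in at least seventeen plants. Each backcross selected any pollen with a working restorer, including newly mutated ones, so requiring all twenty could eliminate your gene.

1. Treat seventeen as provisional. Assuming 5% independent exceptions, a perfect-match rule fails with probability 1 − 0.95^20, nearly two thirds. Allowing three absences retains the gene about 98% of the time. The real rate is uncertain, so estimate it in larger families.

2. Draw the absences on your pedigree. A whole line may have inherited one new restorer, so count it once, even if that takes a candidate below seventeen. Keep these candidates alongside perfect matches.

3. This summer, cross PCR-verified noncarriers with CMS-S heterozygotes for the original restorer. Full ears of normal kernels excuse the exception. About half empty kernels weigh against the insertion.

4. Pollinate carriers with a normal-cytoplasm nonrestorer and stain pollen from recombinants to resolve linked sites.

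5. Confirm the winner with independent alleles that restore pollen and fail to complement the kernel phenotype.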